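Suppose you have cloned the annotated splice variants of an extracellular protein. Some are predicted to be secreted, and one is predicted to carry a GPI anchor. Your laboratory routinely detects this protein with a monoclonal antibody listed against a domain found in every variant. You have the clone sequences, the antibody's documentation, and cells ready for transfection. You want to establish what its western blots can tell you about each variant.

**1. What should you work out before transfecting, and why is the listing insufficient?**

Work out how much of the actual immunogen each protein contains, because everything else rests on this comparison. Translate the clones, match historical names to database entries, and treat identical translations as one protein. Align these against the complete immunogen, then partition it into blocks according to which variants share them. A variant with every block should bind, whereas one with only some blocks might bind.

The listing can overstate coverage because the immunogen may continue into an alternatively spliced tail. Assuming that only the immunizing variant reacts can understate coverage, since other variants may share part of that tail or differ only in untranslated RNA.

**2. How do you test the prediction and locate the binding site?**

Give each tagged variant its own transfection, and add an empty-vector sample. Keep tags out of regions removed during maturation. In the anchored variant, try a position immediately before the GPI signal. Apply the monoclonal and a different species' anti-tag antibody together to one membrane, reading them in two fluorescence channels. A band in both channels is recognized, while a band in the tag channel alone is expressed but unrecognized. Cross-check with another antibody known to bind a common domain.

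The block present in every binder and absent from every nonbinder probably contains the epitope, and its presence predicts recognition of untested variants.

**3. What else limits your reading of the lanes?**

A recognized protein may be in another fraction, so make separate predictions for cells and medium, and blot both. Secreted forms may run smaller after processing, and anchored forms may be released sparingly or abundantly. Untagged proteins will differ slightly in size, and medium may need concentrating.

The epitope assignment also needs confirmation by deletion or peptide competition, particularly because folding or modification can govern binding. If all variants react, you can place the site only somewhere within their common sequence.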